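Does a thawed sample still do what it did when fresh? Yeast membranes often don't. Their proton pump, Pma1, loses activity in frozen storage despite protective glycerol, while unrelated enzymes keep the assay ticking over. Cold can remove one function and leave convincing signs of health.

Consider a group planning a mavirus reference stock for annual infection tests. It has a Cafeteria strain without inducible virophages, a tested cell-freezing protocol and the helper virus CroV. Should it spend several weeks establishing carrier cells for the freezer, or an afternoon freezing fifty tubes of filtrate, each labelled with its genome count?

The quicker option exposes the working structure itself to freezing, then vouches for it by measuring something sturdier. Infectivity is as exposed as the pump, and genome counts could reassure as falsely as those other enzymes. All fifty tubes might be useless: on limited evidence, free mavirus-like particles lose all infectivity when frozen.

The weeks are worth spending, because this virophage can be stored as integrated DNA. Add twice-filtered stock to the host without CroV, wait a week, then clone and freeze carriers. Each year, induce thawed cells with CroV and amplify once in unmodified host, using at most 0.01 virophage and about 0.1 CroV per cell. Run that recovery once before relying on the archive.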